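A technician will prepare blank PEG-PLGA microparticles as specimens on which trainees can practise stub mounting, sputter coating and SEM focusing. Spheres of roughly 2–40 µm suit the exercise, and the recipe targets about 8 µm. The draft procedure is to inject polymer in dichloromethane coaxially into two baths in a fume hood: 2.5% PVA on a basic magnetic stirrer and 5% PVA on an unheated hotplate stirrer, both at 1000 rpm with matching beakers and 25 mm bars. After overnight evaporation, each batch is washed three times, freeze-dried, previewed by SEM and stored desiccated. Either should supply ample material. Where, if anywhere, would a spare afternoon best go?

The two baths differ in both PVA concentration and stirrer, so any difference in particle size could not be assigned cleanly to either. That would matter in a formulation comparison, but these particles are practice specimens, and nobody needs to explain why one batch is smaller. Matching the stirrers or calibrating their speeds would therefore buy nothing useful.

Size itself has a generous margin. The 8 µm target could be missed fourfold downward or fivefold upward and still fall within the useful range. The 5% bath will probably give smaller droplets, and magnetic stirring will probably give a broad distribution in both, which helps trainees practise at several magnifications. Some oversized spheres would do no harm, since a stub needs only a dusting of powder and either batch should provide ample material.

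Heat could drive off dichloromethane too quickly and leave porous or collapsed particles, but the hotplate is unheated, and slight warmth from its motor is unlikely to spoil the specimens. Overnight stirring in the hood should harden droplets this small. Residual PVA can form a film between spheres, particularly from the richer bath, although three washes should remove most of it. Freeze-drying and desiccated storage address the main storage concern, which is moisture softening and hydrolysing the polymer. With no drug present, loading and release are irrelevant.

PEG-PLGA can also charge or deform under the electron beam. That risk belongs to coating and imaging conditions, which are what the trainees are there to learn, and further work on the emulsion would not remove it. The scheduled SEM preview already examines the one outcome that counts, namely whether there are recognisable spheres to focus on, and only one of the two batches has to pass.

No part of this preparation warrants the extra afternoon. The technician should follow the draft and spend the time on other work.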